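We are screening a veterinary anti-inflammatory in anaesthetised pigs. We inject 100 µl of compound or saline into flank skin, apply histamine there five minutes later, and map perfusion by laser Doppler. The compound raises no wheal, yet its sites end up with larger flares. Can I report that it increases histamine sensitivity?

That claim could mistake the compound's own flare for sensitisation. Even saline injections can dilate vessels without a wheal, and a drug may add more.

Run compound and saline, each with and without histamine, scanning before injection and at matched times afterwards. Measure the contiguous area above each site's baseline mean plus two standard deviations. Calculate (compound with histamine − saline with histamine) − (compound alone − saline alone). A value near zero gives no evidence of sensitisation, although overlapping flares may not add linearly. Human findings are mixed and may not transfer, so check the sizes in your pigs.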